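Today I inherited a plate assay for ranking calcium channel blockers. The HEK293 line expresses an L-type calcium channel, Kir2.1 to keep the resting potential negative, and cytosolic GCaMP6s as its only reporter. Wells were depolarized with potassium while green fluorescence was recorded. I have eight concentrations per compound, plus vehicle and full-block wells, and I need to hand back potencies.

Does Kir2.1 compromise this readout? It would matter with an ASAP-type voltage indicator, whose response it shrinks and shifts independently of ion flow, probably by contacting the voltage-sensing domain. My reporter is a soluble calcium sensor with no such domain, so I have no reason to replace the channel.

I will calculate each well's background-corrected ΔF/F0, scale the responses between vehicle and full block, and fit concentration-response curves. Then I will report each IC50 with its confidence interval and the potassium concentration used.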